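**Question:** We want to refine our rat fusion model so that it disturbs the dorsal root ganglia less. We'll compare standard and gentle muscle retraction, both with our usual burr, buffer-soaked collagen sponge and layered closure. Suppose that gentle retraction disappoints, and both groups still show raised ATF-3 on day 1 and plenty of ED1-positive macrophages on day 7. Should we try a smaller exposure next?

**Best answer:** Both arms leave the same material in the animal, and you are treating it as a blank. When a supposed blank has activity of its own, comparisons against it cannot show that activity, and the baseline gets misread.

RNA interference screens meet this when their non-targeting control RNA itself lowers reporter expression, possibly through a chance match to a host gene. Hits that equal it seem to leave expression alone until someone includes untreated cells.

Your untested blank is the sponge. Any cells it attracts would be scored as surgical damage, so you could keep shrinking the incision in pursuit of a response that better technique won't remove.

Collagen wetted only with buffer can recruit macrophages to nearby ganglia and nerves, probably without contact. Persistent ATF-3 doesn't pin those cells on your retractors, since an operation with no implant can raise it equally while accumulating fewer macrophages.

Before changing the exposure, repeat the gentle operation with and without the sponge. Stain for ATF-3 on day 1, and count ED1-positive cells per area in ganglion and spinal nerve on day 7. If ATF-3 matches but the implanted rats have more macrophages, assign that excess to the soaked sponge, and judge further surgical refinements in unimplanted animals.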